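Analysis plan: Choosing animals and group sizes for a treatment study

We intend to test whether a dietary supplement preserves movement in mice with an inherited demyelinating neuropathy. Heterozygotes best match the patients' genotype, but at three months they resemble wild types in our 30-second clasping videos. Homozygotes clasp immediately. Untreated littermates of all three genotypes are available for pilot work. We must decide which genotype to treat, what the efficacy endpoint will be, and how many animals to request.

A clasping video records posture only for as long as the mouse hangs. Severely affected animals close their hindlimbs from the outset, mildly affected ones may begin narrowing after a minute or two, and wild types usually remain open through six minutes. Our clips could therefore lead us to discard a useful genotype, so the decision will follow a pilot.

**Recording.** Subject to ethical approval, heterozygotes and wild types will each undergo a single, uninterrupted six-minute tail suspension from a fixed support, filmed with the abdomen in view. Distress will end the session. Brief trials separated by rests are not known to be equivalent. Homozygotes need no longer test for detection.

**Measurement.** A blinded analyst will measure the heel-to-tail-base-to-heel angle every ten seconds, omitting frames with climbing or twisting. This convention is unvalidated but fixed in advance. Each mouse will contribute a mean for 1–2 minutes and a mean for 4–5 minutes. We will compare genotypes on both, treat the latter as primary, and report late minus early.

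**Checks.** Evidence for these windows is narrow, so we will inspect minute-by-minute curves before finalizing the endpoint. Widespread closure in wild types will prompt a review of apparatus and strain. Rotarod performance and nerve conduction will help establish whether any narrowing reflects neuropathy.

**Decision.** If heterozygotes show a corroborated deficit, we will treat them and use the late angle as the endpoint. Otherwise, we will report "no narrowing detected in six minutes at three months", which leaves undetected or later disease possible.

**Group size.** For 80% power at a two-sided 5% level, each arm needs roughly n = 16s²/d² mice. Here, s is the standard deviation of late angles among our wild-type littermates, and d is the smallest worthwhile improvement. We will increase n if heterozygotes prove more variable.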